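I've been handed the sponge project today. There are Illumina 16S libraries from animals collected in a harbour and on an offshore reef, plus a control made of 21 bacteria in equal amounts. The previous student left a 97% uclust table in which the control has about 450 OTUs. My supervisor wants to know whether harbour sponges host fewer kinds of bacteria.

I could filter until the control reads 21, but its abundant strains would tell me nothing about the rare symbionts I was deleting. I'll begin gently, at 0.005% of the table's total reads, and see how each sponge fares on either side of that. If the control is still several-fold high, I'll inspect its surplus for chimeric joins and stray sponge sequences. Then I'll rerun all libraries through UPARSE or a denoiser. Those usually leave far fewer false sequences than uclust, so I shouldn't need a severe filter.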